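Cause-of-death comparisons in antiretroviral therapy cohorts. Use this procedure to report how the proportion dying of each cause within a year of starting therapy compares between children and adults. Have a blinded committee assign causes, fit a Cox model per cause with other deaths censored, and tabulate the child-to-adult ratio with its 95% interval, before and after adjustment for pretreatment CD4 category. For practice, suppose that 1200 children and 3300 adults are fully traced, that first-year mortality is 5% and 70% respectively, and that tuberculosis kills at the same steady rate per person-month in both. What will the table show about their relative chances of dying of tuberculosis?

The table will show an unadjusted ratio near 1, but this misstates their relative chances: children are roughly 1.7 times as likely to die of tuberculosis within the year.

A Cox model with other deaths censored compares rates among people still alive, and those rates are equal here. The proportion dying of tuberculosis also depends on how long people remain alive to face that rate. This would matter little if mortality were low in both groups, but 5% against 70% is a large gap. Assuming steady overall death rates, children live an average of about 0.97 of the first year and adults about 0.58, giving the ratio of roughly 1.7. Earlier adult deaths would raise it further. CD4 adjustment may move the hazard ratio, but cannot turn it into a ratio of proportions.

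Report cumulative incidence with other deaths treated as competing events. With complete tracing, this is simply tuberculosis deaths divided by the number starting therapy. Use binomial regression for crude and CD4-adjusted risk ratios, and label the Cox results as cause-specific hazard ratios.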